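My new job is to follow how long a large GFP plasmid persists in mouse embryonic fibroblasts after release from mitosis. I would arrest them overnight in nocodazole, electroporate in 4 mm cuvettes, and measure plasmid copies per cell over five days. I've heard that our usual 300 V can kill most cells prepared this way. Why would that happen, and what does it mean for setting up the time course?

The loss is real in one embryonic fibroblast line at least, but its cause isn't settled. Most likely the arrest reduces the voltage a cell can withstand, because untreated cells mostly survive 300 V when the DNA is concentrated and ethanol-washed. The deaths could also come from plasmid toxicity added to the drug's ordinary toxicity.

I can act without choosing between these. In that line, dropping to 250 V keeps over four in five cells alive after a 15-hour arrest, and they still transfect well. That matters because a persistence curve drawn from a few survivors might not represent the culture, and I need material for five days of sampling.

The picture is mixed across labs, so I'll try it on ours first. I'll arrest one culture for 15 hours at 700 ng/ml, gather both loose and attached cells, and give equal live numbers 250 V, 300 V or no pulse, using one clean plasmid batch. The unpulsed cells will be my survival reference the following day. The time course goes ahead at 250 V if that leaves more live GFP-positive cells, and at 300 V if it doesn't.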